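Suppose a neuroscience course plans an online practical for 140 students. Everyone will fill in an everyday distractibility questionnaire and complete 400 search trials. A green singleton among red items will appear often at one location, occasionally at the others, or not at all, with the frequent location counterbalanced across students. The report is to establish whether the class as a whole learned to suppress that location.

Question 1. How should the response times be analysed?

Use the ordinary difference score and test its mean against zero. First, apply the exclusion rules chosen in advance, such as dropping practice trials and errors. Next, find each student's mean response time with the singleton at the rare locations and with it at the frequent location. Calculate S = rare mean − frequent mean. Then obtain the mean and standard deviation of S across the n students, and compute t = mean / (SD/√n), with n − 1 degrees of freedom. For a class of this size, the 95% confidence interval is approximately the mean ± 1.98 × SD/√n.

Question 2. When would that score need more careful handling?

It would need more care if the aim were to interpret differences between students, for instance by correlating S with the questionnaire. In this task, one person's S is unreliable, and more so once bivariate outliers are set aside. It also correlates with capture, the rare-location mean minus the no-singleton mean, at least partly because the two contain the same noisy term. For such a question, one would estimate reliability with and without outliers. Given adequate reliability, one would then add a correlation adjusted for capture from separate trials.

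Question 3. Does any of that alter this report, and what should it conclude?

It alters nothing, because the report concerns the whole class. Suppression is robust for groups, and the test does not require students to keep the same rank from one set of trials to another. Their trial noise is already included in the confidence interval. Neither capture nor the questionnaire enters the calculation. Present the two condition means, their difference in milliseconds and its interval, and if the whole interval is positive, state that the class learned to suppress the frequent location.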